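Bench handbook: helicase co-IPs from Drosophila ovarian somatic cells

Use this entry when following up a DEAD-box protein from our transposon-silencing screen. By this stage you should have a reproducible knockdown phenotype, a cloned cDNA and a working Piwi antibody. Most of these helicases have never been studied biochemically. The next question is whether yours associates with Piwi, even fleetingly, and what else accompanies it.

1. **Tag the full-length wild type.** The motif II E→Q change that works for Vasa may reduce partner recovery elsewhere, even with RNA still clamped. Switch only if it wins a direct comparison.
2. **Lyse with 1 mM EDTA, leaving out magnesium and ATP.** Chelation blocks hydrolysis and may prevent release. The base buffer is 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Skip chelation for metal-dependent assemblies, including ribosomes.
3. **Prepare two companion lysates without EDTA.** Give both 5 mM magnesium acetate, and give one ATP or AMP-PNP as well. EDTA's benefit is established for very few helicases, and nucleotide can strengthen or break an interaction.
4. **Rotate with DTT-compatible beads for an hour at 4°C.** Wash three times in the matching buffer to maintain each condition.
5. **Calculate the Piwi-to-bait ratio.** This corrects for unequal capture. Favor the condition that rises furthest above the empty-vector control.
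6. **Send both nucleotide-free and nucleotide-containing preparations for proteomics.** Either alone may miss partners. New hits may be nonspecific, so follow up with endogenous reverse IPs and purified-helicase pull-downs.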